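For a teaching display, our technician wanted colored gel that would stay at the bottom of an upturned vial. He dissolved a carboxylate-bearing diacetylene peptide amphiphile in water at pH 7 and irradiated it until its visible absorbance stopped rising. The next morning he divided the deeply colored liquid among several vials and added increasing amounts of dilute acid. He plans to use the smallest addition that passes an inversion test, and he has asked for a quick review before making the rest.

The inversion test is the right guide here. Suppressing charge can hinder diacetylene polymerization when it is done before irradiation, probably by changing how the monomers line up. In that situation, pH should be chosen from the polymer absorbance. This batch, however, was irradiated to a plateau as a neutral liquid, and the acid came afterward. The covalent backbone already exists, and gelling it will not undo those bonds, although the shade may shift. He can go ahead with the smallest acid addition that holds the material in place.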